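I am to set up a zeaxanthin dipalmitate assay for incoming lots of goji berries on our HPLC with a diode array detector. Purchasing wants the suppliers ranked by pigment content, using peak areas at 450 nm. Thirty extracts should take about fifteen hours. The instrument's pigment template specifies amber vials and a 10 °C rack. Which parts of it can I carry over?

The amber vials can stay, but the rack temperature has to change. My instinct is to keep carotenoids cold, yet I also have to keep this one dissolved, and its long fatty acid chains make that difficult in polar solvents.

The warning comes from mass spectrometry of goji extracts, where the ester's signal shrinks by something like a tenth for every hour at 10 °C and stays level at 20 °C. I will be measuring absorbance instead. Still, the likely cause is gradual crystallization in the vial, and pigment that never reaches the column would be missing from any detector. Over fifteen hours, I would risk ranking suppliers by their place in the rack.

I will therefore program 20 °C and take up each dried extract in two volumes of ethanol to one of methyl tert-butyl ether. A tenfold dilution in the same blend will go alongside it, so that I have a fallback if the main peak is off scale. I am writing the temperature into the assay as a fixed setting, starting with the first lot.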